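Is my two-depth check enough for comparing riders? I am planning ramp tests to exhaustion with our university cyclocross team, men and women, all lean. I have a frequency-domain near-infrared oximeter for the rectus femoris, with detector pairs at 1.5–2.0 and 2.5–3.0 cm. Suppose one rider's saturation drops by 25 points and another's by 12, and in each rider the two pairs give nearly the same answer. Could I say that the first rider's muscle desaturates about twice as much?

The natural first move is the one you propose: compare the shallow and deep readings, and trust them if they match. But that only shows that your choice of pair matters little for saturation. In lean athletes doing this test, those pairs give similar values and similar falls, and yet people with more fat over the muscle show smaller falls. This holds where the layer is typically just 5 mm or so. Both pairs sample some fat, and it probably dilutes the muscle's change about equally in each.

Here is what to do.

1. Mark the probe site and measure the fat there with skinfold calipers. Include every rider, even the leanest. This is the step that matters most.
2. Use one ramp protocol for the whole team. For each rider, take saturation during light pedalling minus saturation at exhaustion, using all separations together.
3. Plot that fall against fat thickness, one point per rider. Where you can, compare riders of the same sex and similar fitness, since those with thicker fat might really desaturate less because of sex, fitness or the workload they reach.
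4. Fit a line and look at the confidence interval of its slope. A flat line is reassuring only with a tight interval, which a small team may not give you.
5. If the falls get smaller as thickness rises, first try comparing riders of matching thickness, or adjusting for it in a regression. See whether the gap you care about remains.
6. If your oximeter reports total hemoglobin for each pair, compare those too. In lean athletes, expect roughly a sixth more at the longer pair even while saturation agrees. That pair sees deeper, and muscle holds more hemoglobin than fat, so the excess suggests layering. It does not tell you whether or how much a fall is blunted.

Report the 25 and the 12 as measured falls, and get the calipers out before you credit the gap to anyone's muscle.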